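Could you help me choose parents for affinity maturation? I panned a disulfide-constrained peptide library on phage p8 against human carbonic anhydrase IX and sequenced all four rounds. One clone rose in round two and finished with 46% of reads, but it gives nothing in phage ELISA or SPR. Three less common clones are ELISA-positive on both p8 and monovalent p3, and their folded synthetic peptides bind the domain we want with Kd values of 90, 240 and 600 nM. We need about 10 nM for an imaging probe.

Mature your three confirmed binders. A dominant clone that fails both assays deserves rescue when every hit binds at tens of micromolar or worse, because avidity on p8 can enrich useful parents that lie just beyond detection. Your hits already bind at nanomolar concentrations and give signals on p3, so that rescue is probably unnecessary. Set the abundant clone aside. Build p3 libraries from the three, softly randomize their binding loops, and select with decreasing target concentrations. Then measure several descendants as folded synthetic peptides by SPR.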